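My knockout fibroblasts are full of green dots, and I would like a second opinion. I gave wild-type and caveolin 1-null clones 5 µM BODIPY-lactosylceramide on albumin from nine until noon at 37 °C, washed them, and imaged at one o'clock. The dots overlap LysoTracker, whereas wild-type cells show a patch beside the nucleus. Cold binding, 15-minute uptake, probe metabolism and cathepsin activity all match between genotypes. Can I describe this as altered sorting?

Best answer: Losing caveolae changes glycosphingolipid distribution after hours of excess, while the first minutes look normal. Experiments that rely on a brief pulse can therefore miss it. Yours had three hours of continuous probe and an hour of chase, so that concern does not apply, and your matching controls support the straightforward reading. Report altered sorting under these conditions, quantified per cell as background-corrected BODIPY signal in lysosomes over total signal. Since published findings conflict, check that restoring caveolin 1 reverses it in your cells.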